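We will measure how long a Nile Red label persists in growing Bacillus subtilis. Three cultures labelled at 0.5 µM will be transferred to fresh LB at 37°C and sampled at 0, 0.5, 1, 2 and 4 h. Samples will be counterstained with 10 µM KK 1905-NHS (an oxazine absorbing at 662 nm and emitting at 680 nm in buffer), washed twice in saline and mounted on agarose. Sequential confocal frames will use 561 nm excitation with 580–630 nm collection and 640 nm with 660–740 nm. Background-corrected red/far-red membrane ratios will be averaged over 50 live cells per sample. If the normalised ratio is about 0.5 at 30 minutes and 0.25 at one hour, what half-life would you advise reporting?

The ratio halves by 30 minutes and halves again by one hour, which indicates exponential loss with a half-life of about 30 minutes. The fresh counterstain gives each sample a comparable reference.

Cross-talk could distort that estimate if binding shifted either dye into the other's channel. However, membrane-bound Nile Red absorbs around 550 nm and is barely excited at 640 nm, so its long emission tail contributes little to the sequential far-red frame. The oxazine may be weakly excited at 561 nm, but its emission would have to shift by roughly 50 nm to contribute much below 630 nm, well beyond the modest shifts expected on binding. Appreciable oxazine leakage would also create a floor under the ratio, whereas the second halving is as fast as the first.

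I would report an apparent half-life of about 30 minutes in growing cells in LB at 37°C, with uncertainty calculated across the three cultures. This describes persistence of the label, including its dilution by growth.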